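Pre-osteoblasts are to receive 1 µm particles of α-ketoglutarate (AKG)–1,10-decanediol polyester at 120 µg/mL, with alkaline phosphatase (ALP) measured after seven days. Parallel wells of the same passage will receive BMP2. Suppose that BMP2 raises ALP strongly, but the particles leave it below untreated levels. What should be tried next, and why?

Model answer: The cells' ability to differentiate is not in doubt, given their response to BMP2.

More telling is that the active compound is only one of two monomers. Hydrolysis of such a material doses cells with both, and harm from one can outweigh benefit from the other. Here, engulfed particles supply decanediol alongside AKG, and they suppress ALP, probably partly through diol toxicity. Concluding that AKG inhibits differentiation would discard a useful compound. The diol could reach only about 0.4 mM in the medium, below the roughly 1 mM that slows growth, but uptake may concentrate it inside cells.

The next step is to change the diol, putting tolerability ahead of slow release, because 1,8-octanediol particles promote differentiation. Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours. Make 1 µm particles again and titrate around 60 µg per well in 24-well plates, requiring ALP and mineralization above untreated, diol-only and size-matched PLGA controls.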